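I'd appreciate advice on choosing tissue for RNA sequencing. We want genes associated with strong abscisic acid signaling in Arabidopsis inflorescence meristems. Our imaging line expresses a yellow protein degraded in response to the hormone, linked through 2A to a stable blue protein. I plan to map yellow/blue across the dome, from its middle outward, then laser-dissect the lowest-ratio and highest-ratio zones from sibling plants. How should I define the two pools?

Establish the reporter's baseline before cutting anything. In these meristems, one yellow/blue 2A construct gives low central ratios despite having no degron. If your sensor shares that unexplained behavior, your "strong signaling" pool could be chosen for its position, and stem cell genes would pass for hormone-associated genes.

Make a degron-free line with the same promoter, linker and fluorophores, both nuclear, and verify expression in the generation you image. Use identical acquisition and processing for both lines. Calculate ratios per nucleus in a single layer, overlay the meristem centers, and divide each image by its mean ratio. Then compare the maps, remembering that rescaling preserves any dip. Check on raw ratios that abscisic acid lowers the sensor and does not move the control.

Don't select zones from a sensor/control quotient, since that correction has not been validated. Draw both pools from territory where the control is flat. If the center is low in both lines, keep it as a separate sample, and label it strongly signaling only if independent evidence agrees.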